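How normal is a standard stock? An inbred fly strain can hatch poorly, apparently because its embryos arrest very early. Used as the only control for a mutation in mothers, it can conceal real harm, since different failures give similar hatch rates.

The liver cancer line HepG2 has almost no RNA for the usually widespread enzyme NSD1. Silencing that gene probably yields only noise and off-target changes, which can pass for findings. Each stock has a quirk that gets read as the experiment's outcome.

**Exercise.**

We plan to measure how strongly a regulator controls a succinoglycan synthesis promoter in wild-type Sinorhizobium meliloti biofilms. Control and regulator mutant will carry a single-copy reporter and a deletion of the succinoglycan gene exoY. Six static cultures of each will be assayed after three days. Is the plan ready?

**Solution.** The exoY strain stands in for normal cells, as the inbred flies and HepG2 do, although here the defect is deliberate. Sharing it protects the comparison only if the mutations act independently. In Vibrio fischeri, a comparable deletion turns a negligible regulator effect into a roughly twofold one, by an unknown route. That justifies suspicion here, without predicting a direction.

Add wild type and regulator mutant with every matrix gene intact. Grow all four together under the biofilm conditions and disperse them thoroughly. Report the intact pair's ratio, confidence interval and absolute difference. Use the exoY pair separately, testing for interaction by two-way ANOVA on log activity.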